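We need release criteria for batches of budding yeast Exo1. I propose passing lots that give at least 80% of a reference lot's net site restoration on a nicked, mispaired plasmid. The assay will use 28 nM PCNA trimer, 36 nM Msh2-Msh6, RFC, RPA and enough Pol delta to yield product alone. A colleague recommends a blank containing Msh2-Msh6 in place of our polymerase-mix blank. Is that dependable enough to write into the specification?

Your present blank contains displacement product that Msh2-Msh6 almost completely suppresses at this ratio. Subtracting it understates Exo1 and can fail acceptable lots.

The proposed blank is likely to serve, but qualify it in your assay. Without Exo1, compare polymerase mix, mix plus Msh2-Msh6, and the latter with 200 nM PCNA. Look for signal, loss of signal and recovery, distinguishing flap-retarded fragments from mature product. Once you see that sequence, adopt the Msh2-Msh6 blank at 28 nM PCNA and apply your 80% limit to mature product above it.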